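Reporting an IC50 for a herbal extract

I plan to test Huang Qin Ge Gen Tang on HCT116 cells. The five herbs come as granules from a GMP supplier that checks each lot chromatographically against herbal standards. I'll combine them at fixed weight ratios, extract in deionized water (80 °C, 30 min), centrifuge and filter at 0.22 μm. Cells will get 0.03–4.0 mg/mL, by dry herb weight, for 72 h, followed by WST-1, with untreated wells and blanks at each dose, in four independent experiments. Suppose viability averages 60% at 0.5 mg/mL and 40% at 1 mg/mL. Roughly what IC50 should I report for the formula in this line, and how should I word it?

Let's start with the arithmetic. Half viability falls midway between our two readings, so on a log dose axis we take the geometric mean of 0.5 and 1, giving 0.71 mg/mL.

Now imagine that someone fails to reproduce this, although our controls looked fine. What couldn't we see? Four experiments from the same granules say nothing about other lots, and herbs do vary. To move us outside the 0.5 to 1 mg/mL bracket, potency would have to shift by roughly 30 to 40%, and to change the general picture it would have to shift severalfold. With chromatographically checked GMP lots, fixed ratios and a defined extraction, modest drift is plausible but a severalfold change is unlikely. Recording the lot numbers is enough.

Could the extract fool WST-1? It is coloured, and its flavonoids may reduce tetrazolium directly, but our blanks at each dose subtract those contributions. Any remainder is unlikely to move the midpoint much.

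So we report about 0.7 mg/mL, taking the final value and confidence interval from the full curves fitted for each experiment. We could write: "The aqueous extract of Huang Qin Ge Gen Tang reduced HCT116 viability, measured by WST-1 after 72 h, with an IC50 of approximately 0.7 mg/mL (dry herb weight; four independent experiments)." In the methods we give the supplier, lots, ratios, extraction conditions and how granule mass relates to dry herb weight.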